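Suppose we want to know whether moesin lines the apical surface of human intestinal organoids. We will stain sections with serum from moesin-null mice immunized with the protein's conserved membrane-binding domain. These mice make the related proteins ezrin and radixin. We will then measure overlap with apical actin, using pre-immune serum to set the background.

The usual approach equates apical signal above background with moesin, but that assumes only moesin contributes. Roughly,

signal = background + aM + bE + cR,

where M, E and R are local amounts of moesin, ezrin and radixin, and a, b and c describe how well the serum detects each.

Host tolerance cannot justify setting b and c to zero. Serum from GGA3-null mice binds their own GGA1 on immunoblots, although this family and fixed sections need their own test. Pre-immune serum misses every term created by immunization, and actin overlap fits all three proteins.

As M approaches zero, any paralog term can dominate. Therefore, blot these organoids beside moesin-rich tissue, measuring all three proteins against purified standards.

To isolate aM, remove M while holding E and R constant. Stain matched moesin-null organoids identically, and confirm by blotting that ezrin and radixin are unchanged. Call moesin apical only if the signal disappears. Until then, report apical serum labeling, with expressed ezrin or radixin as possible sources.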